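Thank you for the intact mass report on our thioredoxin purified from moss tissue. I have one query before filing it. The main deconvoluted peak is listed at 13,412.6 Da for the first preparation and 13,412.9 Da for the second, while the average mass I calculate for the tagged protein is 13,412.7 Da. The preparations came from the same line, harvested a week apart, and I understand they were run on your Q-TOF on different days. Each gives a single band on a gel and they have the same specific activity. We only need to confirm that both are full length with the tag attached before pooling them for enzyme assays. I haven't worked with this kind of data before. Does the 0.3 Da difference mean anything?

No, the 0.3 Da difference doesn't mean anything. Both results match the full-length protein with its tag attached, and you can go ahead and pool the preparations.

Your two values are 0.1 Da below and 0.2 Da above the calculated mass, or about 7 and 15 parts per million. That is ordinary scatter for the average mass of a protein this size on a Q-TOF. Calibration shifts slightly between days, and deconvolution, which converts the raw signals into a single mass, adds a little uncertainty of its own.

A truncation would be far more obvious. Losing even the smallest amino acid residue would remove 57 Da, and losing the tag would remove hundreds or more. The single bands and matching specific activities support the same conclusion.

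For your records, you could write: "Both preparations agree with the calculated average mass of 13,412.7 Da to within 0.2 Da, consistent with full-length tagged protein."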